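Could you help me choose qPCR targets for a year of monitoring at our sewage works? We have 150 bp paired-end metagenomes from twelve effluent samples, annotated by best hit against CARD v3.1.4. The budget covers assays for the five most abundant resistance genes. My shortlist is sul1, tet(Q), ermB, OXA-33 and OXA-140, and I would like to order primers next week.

The natural first move is to download those five references and design primers for each. You would probably pay for two assays that measure one gene, because that CARD version stores truncated copies of OXA-4 under the names OXA-33 and OXA-140. Settle the identities before ordering.

1. Align every shortlisted reference with its relatives in the database. Where one lies entirely within a longer allele without a mismatch, adopt the longer allele as the candidate. Keep all such alleles if there are several. Your OXA entries lead to OXA-4, so do not default to the familiar OXA-1.
2. Assemble each effluent sample and predict genes. Require a complete gene that distinguishes the allele, and read the runner-up hits, since fragments also score 100% identity.
3. Map the reads back as nucleotides, looking for even depth and for minority variants that could affect primer binding.
4. Count every read once and rank again using (gene reads / gene length) / (16S reads / 16S length).

Design the primers from the confirmed gene. Merging the two labels should free a slot for another target.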